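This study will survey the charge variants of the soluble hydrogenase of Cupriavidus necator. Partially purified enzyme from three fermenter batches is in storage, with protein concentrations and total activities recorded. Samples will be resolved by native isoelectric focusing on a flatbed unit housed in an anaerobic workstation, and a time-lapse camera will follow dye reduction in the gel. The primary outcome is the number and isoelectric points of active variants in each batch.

Variants will be counted under 100% H2. The workstation's few percent supplies about thirtyfold less dissolved hydrogen, which could conceal even a prominent variant, however the proteins were separated. Focused gels will be sealed in a transparent, gas-tight cell with anoxic buffer and 1 mM benzyl viologen, flushed at a vented station, and imaged under pure hydrogen until the count stops rising. Because the precedent is a single enzyme on Blue Native gels, duplicates matched for load, dye and time will be imaged in workstation gas, solely to test for hydrogen dependence.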